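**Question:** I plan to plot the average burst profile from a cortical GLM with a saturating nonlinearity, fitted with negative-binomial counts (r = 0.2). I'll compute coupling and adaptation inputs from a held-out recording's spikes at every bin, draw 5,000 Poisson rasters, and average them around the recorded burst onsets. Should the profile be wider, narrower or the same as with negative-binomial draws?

**Best answer:** Overfitting is the usual concern with such plots, but your recording is held out.

The less obvious issue is sampling from a different distribution than you fitted. Where activity maintains itself at an upper limit, random gaps can be what extinguishes it. That seems to hold for free-running GLMs like yours: Poisson draws produce fewer empty bins, and bursts stay frequent while growing longer.

This requires each sampled count to influence later rates. Yours never do, because every input comes from recorded spikes. The whole sequence of means, λ, is fixed before you draw anything, and both distributions average to it.

Expect the same profile and width, apart from small sampling error. Draw your Poisson rasters and average them as you intended.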